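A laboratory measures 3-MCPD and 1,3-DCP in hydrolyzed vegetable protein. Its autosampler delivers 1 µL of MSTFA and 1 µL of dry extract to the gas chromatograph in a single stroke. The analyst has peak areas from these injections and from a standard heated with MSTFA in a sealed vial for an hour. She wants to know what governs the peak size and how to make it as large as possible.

Area is proportional to amount injected × fraction reacted × fraction transferred. Dividing by the fully derivatized standard's area, at equal amounts, leaves apparent yield = fraction reacted × fraction transferred.

Heat aids both terms, but reaction also requires MSTFA, which boils near 130 °C and probably escapes a conventional 250 °C liner early. Yield should therefore peak in between. Start at 100 °C, expecting under half.

Reacting cool and transferring hot can give half or more: ramp from 60 to 250 °C at 2 °C/s, splitless for 120 seconds. This mechanism is inferred and laboratories disagree, so measure yield across temperatures yourself.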